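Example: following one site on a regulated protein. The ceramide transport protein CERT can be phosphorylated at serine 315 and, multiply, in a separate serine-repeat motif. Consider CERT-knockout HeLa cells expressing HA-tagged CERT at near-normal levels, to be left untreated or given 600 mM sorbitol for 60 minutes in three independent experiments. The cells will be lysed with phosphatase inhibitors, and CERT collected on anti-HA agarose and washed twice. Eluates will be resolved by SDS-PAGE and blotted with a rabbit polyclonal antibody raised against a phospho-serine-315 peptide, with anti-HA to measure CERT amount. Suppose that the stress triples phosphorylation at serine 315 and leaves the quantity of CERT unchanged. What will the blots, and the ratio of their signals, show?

The main question is whether the polyclonal antibody reports serine 315 alone. Recognition of the heavily phosphorylated serine-repeat motif would add background and compress the change. For example, an unchanging background making up half the control signal would turn a threefold rise into a twofold one. However, phosphopeptide antibodies generally depend on the flanking residues as well as the phosphate, and the repeat has a different sequence, so cross-reaction on that scale is unlikely. A co-purifying protein would have to survive washing, migrate with CERT and bind the antibody, which is less likely still. An S315A mutant would provide routine confirmation.

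Changes in serine-repeat phosphorylation could also shift CERT between closely spaced bands. This alters band shape without changing the total HA signal, so it does not matter provided the whole CERT region is measured on both blots.

The phospho-serine-315 blot should therefore show a CERT band or doublet about three times stronger after sorbitol, while the anti-HA blot shows about equal total signal in both conditions. With detection in the linear range, the phospho-to-HA ratio will rise about threefold over untreated cells, reflecting the relative increase in phosphorylation at that site.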